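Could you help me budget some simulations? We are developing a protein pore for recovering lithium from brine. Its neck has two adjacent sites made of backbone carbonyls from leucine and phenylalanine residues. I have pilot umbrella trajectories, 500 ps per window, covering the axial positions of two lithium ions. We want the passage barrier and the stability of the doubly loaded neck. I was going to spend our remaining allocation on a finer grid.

Spend it on the neck's side chains first. Leucine or phenylalanine can alter its carbonyl's placement by changing rotamer, without ever approaching lithium. Sporadic changes in 500 ps runs can wash out a genuine well, however fine your grid.

1. Extract those residues' torsions from each pilot window. Select any that jump seldom or track loading. If all interconvert many times per window, keep your existing protocol.

2. Give most of the budget to one two-ion surface per selected rotamer. Use the weakest dihedral restraint that blocks jumps, unchanged across windows, and solve WHAM independently for each surface.

3. Reserve enough to scan the torsion with the neck held vacant, singly loaded and doubly loaded. Begin with 10° steps and 20 kcal/mol/rad², tightening where barriers lack samples. Launch from every rotamer and extend scans that disagree.

4. Confirm that whichever rotamer deepens the two-lithium well also becomes more favorable under double loading.

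Quote barriers by rotamer, and do not compare absolute heights between surfaces. Support for this coupling comes mainly from a chloride exchanger, so these calculations must establish whether it matters in your pore.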